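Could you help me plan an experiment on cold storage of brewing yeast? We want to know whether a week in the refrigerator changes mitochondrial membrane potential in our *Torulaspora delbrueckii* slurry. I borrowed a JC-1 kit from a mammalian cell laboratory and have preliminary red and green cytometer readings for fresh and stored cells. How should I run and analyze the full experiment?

Most people would divide red by green and declare that the sample with the larger value is more polarized. That assumes the kit tracks potential in your yeast, where dye uptake or export could also move the signal. In the alga *Prototheca wickerhamii*, a depolarizing agent can actually increase the ratio. Evidence for that is sparse, and your yeast may behave normally, so test it directly.

Split both fresh and stored cells between vehicle and a few concentrations of the uncoupler CCCP. Stain everything together, keeping unstained portions for background subtraction. View the two corrected channels, calculate R = red/green, and evaluate R(CCCP)/R(vehicle) before anything else.

If CCCP brings that quotient clearly below 1, you can provisionally interpret R(stored)/R(fresh) as the kit describes. If it does not, report only a fluorescence difference, without reading the scale in either direction.

Check separate portions with propidium iodide, since damaged membranes could alter staining, and DCFH-DA for oxidation. Before announcing that storage raises or lowers potential, get agreement from another potential-sensitive dye that passes the same CCCP test.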